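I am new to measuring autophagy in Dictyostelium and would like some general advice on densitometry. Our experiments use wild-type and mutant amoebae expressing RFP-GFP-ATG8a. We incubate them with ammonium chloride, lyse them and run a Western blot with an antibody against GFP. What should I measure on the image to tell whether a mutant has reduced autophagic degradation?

Look first for a band near 54 kDa. Under these conditions, ATG8a can be removed while RFP-GFP survives as a single protein. The familiar 27 kDa readout comes from reporters tagged with GFP alone. With your reporter, that position may be blank even in wild type, so scoring it can hide a defect.

Run wild type, your mutant and a known autophagy-deficient strain, both untreated and after two 2-hour treatments with 100 mM NH4Cl. Retain 20–100 kDa and check the predicted sizes for your construct. The product should react with GFP and RFP antibodies, lack ATG8a and weaken in the deficient control.

Using background-corrected anti-GFP signals, divide RFP-GFP by the sum of RFP-GFP and the roughly 70 kDa full-length reporter. Compare this relative index between equally treated strains. Live cells with less cleavage should also have a smaller share of red-only puncta.

Other linkers or treatments may release free GFP. If you see it and it depends on autophagy, add it to both numerator and denominator.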